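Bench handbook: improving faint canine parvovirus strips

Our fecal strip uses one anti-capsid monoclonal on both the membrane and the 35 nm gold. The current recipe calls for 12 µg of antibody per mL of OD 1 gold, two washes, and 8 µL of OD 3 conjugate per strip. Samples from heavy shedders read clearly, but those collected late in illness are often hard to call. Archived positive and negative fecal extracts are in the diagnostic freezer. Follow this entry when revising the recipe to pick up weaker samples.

1. **Plan to test decreases as well as increases.** Gold-bound antibody reaches the capsid first and may occupy the epitopes the test line needs. Heavier coating or extra conjugate can therefore reduce signal, even with washed gold and a capsid full of repeated sites.

2. **Measure the minimum stabilizing loading.** Salt-challenge OD 1 gold coated with a series of antibody amounts. Take the lowest that keeps A540/A620 near the unaggregated value of about 3. This anchors the range, but stability alone does not identify the best dose.

3. **Coat at 0.5, 1, 1.5 and 2 times that minimum.** Block, wash and scan each batch, because low loadings can aggregate.

4. **Pair each batch with OD 0.5, 1, 2, 4, 6 and 8 at 8 µL.** Make sure the levels bracket both current settings. Do not shorten this step, because both factors set the dose: nominal antibody equals loading × OD × volume in mL. Our current strip receives about 0.29 µg.

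5. **Run positives and negatives in duplicate or more.** Include a weak fecal extract, since scarce antigen should be most vulnerable to masking. Chart intensity and background against both factors.

6. **Keep the strongest stable combination with clean negatives.** Too little gold limits color, and too much can stain the membrane. Extend the range if the winner is at its boundary. More capture antibody or a different buffer may add further gains.

7. **Read the trends, because the remedies differ.** Fading with more detector at fixed antigen suggests masking. Strengthening on sample dilution suggests the classical hook or fecal interference.

8. **Compare both recipes on replicated serial dilutions.** Masking is inferred from limited line intensity data, and findings vary between labs. Optima can lie near OD 0.5 or as high as OD 4–6, so confirm that our detection limit improves before changing the recipe.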